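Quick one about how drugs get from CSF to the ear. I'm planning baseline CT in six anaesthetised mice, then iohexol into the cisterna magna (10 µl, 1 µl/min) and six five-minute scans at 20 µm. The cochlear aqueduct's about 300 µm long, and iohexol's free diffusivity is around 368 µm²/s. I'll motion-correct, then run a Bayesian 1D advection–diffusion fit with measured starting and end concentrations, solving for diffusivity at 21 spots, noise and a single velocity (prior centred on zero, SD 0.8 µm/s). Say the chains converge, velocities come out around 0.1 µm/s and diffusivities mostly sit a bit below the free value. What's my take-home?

I'll start by comparing the two ways of moving iohexol. The Péclet number is velocity times length over diffusivity, so 0.1 × 300/368 gives about 0.08, or nearer 0.1 with slightly hindered diffusion. The diffusion timescale, L²/D, is about four minutes, whereas that flow would take fifty minutes to cross the duct.

Could 21 adjustable diffusivities and a noise term hide a slow flow? They could absorb some, especially with five-minute frames. But flow would need to reach about 1.2 µm/s just to equal diffusion, and several times that to dominate. Such flow would strongly bend the profiles, and disguising it should require a systematic diffusivity gradient, rather than values mostly just below the free one. I'd check that the velocity posterior is narrower than the prior, which already favours slow flow.

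What else does the iohexol injection do? It adds roughly a quarter of the CSF volume as a dense, viscous and possibly hypertonic solution, which could push or draw fluid through the duct. However, the pressure should subside after infusion, and substantial continuing flow should show in the profiles. Viscosity could lower diffusivity a little, so I wouldn't read that shortfall as evidence of a barrier.

My take-home is that iohexol passes through the aqueduct mainly by nearly free diffusion in these anaesthetised mice, with no need to invoke appreciable net flow. Similar small, soluble drugs should reach the cochlear base within minutes of arriving at the opening. I'd report the velocity with its interval, without claiming that flow is exactly zero.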